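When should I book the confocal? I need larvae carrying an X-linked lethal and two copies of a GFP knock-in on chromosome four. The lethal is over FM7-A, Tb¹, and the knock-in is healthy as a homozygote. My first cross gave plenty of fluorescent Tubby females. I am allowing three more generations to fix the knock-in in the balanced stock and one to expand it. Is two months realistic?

Hold the booking, because that stock cannot be fixed. FM7-A is an X;4 translocation, with its rDNA and essential X tip attached to an unmarked fourth. Two knock-in chromosomes leave no place for that fourth, so the balancer males your stock depends on die. Females survive without it, which makes early crosses look reassuring, but you cannot assume Mendelian ratios for X or fourth markers.

Move the lethal over FM7c with a distinguishable fluorescent label, then make the knock-in homozygous. Book once you have fertile balancer males with two copies.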